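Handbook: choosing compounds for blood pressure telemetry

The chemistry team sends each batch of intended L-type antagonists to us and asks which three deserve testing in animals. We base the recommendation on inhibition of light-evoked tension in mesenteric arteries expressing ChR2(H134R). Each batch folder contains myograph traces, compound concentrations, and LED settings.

1. Before ranking, obtain mesenteric tension-versus-irradiance curves with and without 1 µM nifedipine. Aortic settings may not carry over.
2. Mark the highest irradiance where nifedipine suppresses contraction by 95%. Beyond it, calcium apparently entering through ChR2 increasingly masks block.
3. Repeat any brighter runs below that mark, or you may discard good candidates as weak.
4. Verify stable intracellular pH for settings over 0.1 mW/mm², because ChR2 can alkalinize the muscle.
5. Nominate compounds from qualifying runs after confirming calcium current block, since other targets also affect tension.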